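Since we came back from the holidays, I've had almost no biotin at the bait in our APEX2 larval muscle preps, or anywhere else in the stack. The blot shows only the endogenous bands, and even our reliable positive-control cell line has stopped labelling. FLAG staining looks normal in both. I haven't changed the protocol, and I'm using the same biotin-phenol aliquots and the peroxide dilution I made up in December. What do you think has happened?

Your December peroxide dilution has almost certainly gone off. Dilute peroxide decomposes in storage, which would explain both systems failing while expression and detection of endogenous biotin remain normal.

Make a fresh dilution from 30% stock, ideally a recently opened bottle, and test old against new on the control cells at 1 mM final for one minute. For a quicker check, add each to TMB or Amplex Red with a little HRP, using substrate that doesn't already contain peroxide.

If fresh peroxide doesn't restore labelling, replace the biotin-phenol, in case the aliquots suffered over the break, and make sure it dissolves fully in warm medium. Once the cells label, go back to the larvae, and dilute the peroxide just before each experiment.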